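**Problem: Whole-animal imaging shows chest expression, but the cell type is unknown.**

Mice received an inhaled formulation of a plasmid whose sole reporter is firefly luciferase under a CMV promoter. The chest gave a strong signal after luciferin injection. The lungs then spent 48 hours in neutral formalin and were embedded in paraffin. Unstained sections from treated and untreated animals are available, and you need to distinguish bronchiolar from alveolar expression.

**Assessment:** Antibodies are sometimes unnecessary in this kind of material. An abundant fluorescent protein, such as TagGFP2 or mScarlet, can keep enough fluorescence through embedding to be seen after simple dewaxing, rehydration and mounting with DAPI. That outcome varies among laboratories and needs checking against a stained neighboring section from a known positive.

This plasmid, however, encodes only luciferase. Its light comes from an enzymatic reaction requiring luciferin, ATP and oxygen, so there is no reporter fluorescence to preserve, however strong the chest signal was.

**Action:** Proceed with ordinary immunostaining.

1. Remove the wax and take the slides through graded ethanol to water.
2. Perform the retrieval recommended for an anti-luciferase antibody validated in paraffin sections.
3. Block, incubate with the primary antibody, wash and apply a labeled secondary.
4. Process untreated lung and a slide without primary antibody in parallel.
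5. Counterstain the nuclei and photograph all slides at the same settings.

Assign cells that stain above both controls to bronchioles or alveoli by their position, adding a cell marker where the anatomy is unclear.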